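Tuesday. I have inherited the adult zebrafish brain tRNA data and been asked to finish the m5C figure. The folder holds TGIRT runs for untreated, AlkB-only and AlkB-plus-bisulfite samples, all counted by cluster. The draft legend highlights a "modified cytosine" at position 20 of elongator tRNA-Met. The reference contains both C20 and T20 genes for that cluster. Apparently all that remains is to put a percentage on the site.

My instinct is to correct for dilution, but that assumes T20 transcripts always read as T. If they carry acp3U, which I can only infer, AlkB will leave it and TGIRT will often give me C. I would be magnifying a miscall.

I need to split the reads on differences away from position 20, then check the T20 group for C in the AlkB-only run. Next I'll see whether the C20 group retains C after bisulfite. Unless it does, I'll remove the percentage and replace "modified cytosine" with "likely misincorporation at a modified uridine".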